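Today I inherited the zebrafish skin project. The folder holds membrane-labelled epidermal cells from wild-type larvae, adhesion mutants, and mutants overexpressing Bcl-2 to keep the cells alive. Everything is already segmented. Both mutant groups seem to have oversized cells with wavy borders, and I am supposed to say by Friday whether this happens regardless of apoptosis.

I must get siblings carrying just Bcl-2 imaged before interpreting anything. In fly gut stem cells, the apoptosis blocker DIAP1 can increase size by itself, and convolution rises with size. I don't know whether that carries over to fish or Bcl-2, so I'll measure both effects.

If protected mutants are no bigger than those siblings, the size question stays open. I'll also graph 4π × area/perimeter² against area. Should waviness track size, I'll compare similarly sized cells across genotypes, summarizing by larva. Otherwise I might blame the mutation for borders the transgene produced.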